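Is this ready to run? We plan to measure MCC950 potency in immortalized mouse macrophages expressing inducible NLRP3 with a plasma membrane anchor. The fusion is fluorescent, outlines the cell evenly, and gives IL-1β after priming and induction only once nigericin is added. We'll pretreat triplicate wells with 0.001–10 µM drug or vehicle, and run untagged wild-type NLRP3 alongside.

Attaching a localization domain raises the question of whether the attachment has changed the state that a drug acts on. A compound that secures a protein's inactive form can fail if a tag forces the protein into active assemblies. That happens with NLRP3 fusions that gather into puncta and fire unprompted. They can resist MCC950 while still signalling through NACHT, probably because clustering loosens that domain's closed conformation.

For this to apply, though, the tag has to cluster the protein and switch it on. Yours is evenly spread and stays silent until nigericin arrives. In these macrophages, membrane-tethered fusions that still require a trigger remain sensitive to MCC950.

So run it as written. Express each well as 100 × treated/vehicle for its own construct, fit the two dose-response curves, and read the half-maximal concentrations in the ordinary way.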